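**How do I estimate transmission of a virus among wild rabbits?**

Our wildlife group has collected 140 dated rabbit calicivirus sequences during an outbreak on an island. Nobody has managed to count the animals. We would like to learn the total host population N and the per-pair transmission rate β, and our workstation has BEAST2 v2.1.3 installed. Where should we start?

**Best answer:** Most people would fit birth-death SIR with default priors. Keep that for removal and sampling rates, but even converged runs can give roughly five times the true N and a tenth of β.

For those two, approximate Bayesian computation usually does better, though it is weaker on removal and sampling. Time-scale your tree, simulate ten equally sized trees per proposal, ladderize them all, and divide branch lengths by each tree's mean. Let average normalized tree-shape kernel similarity guide acceptance.

Not every lab sees this bias, so measure both methods' errors on simulated rabbit outbreaks.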